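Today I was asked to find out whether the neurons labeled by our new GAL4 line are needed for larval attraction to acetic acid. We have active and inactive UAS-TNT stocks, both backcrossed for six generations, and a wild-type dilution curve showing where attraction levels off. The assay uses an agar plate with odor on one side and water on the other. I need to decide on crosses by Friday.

It is tempting to cross the driver to both stocks and test at the plateau. But the active stock may be less attracted with no driver at all, even at a dose that saturates wild type. I would then blame the neurons for a defect that came with the strain. Six backcrosses have not removed the insertion, and the inactive protein cannot reveal leaky activity. The cause is unproven and no general size is known, so I must measure it here.

That makes four crosses: each TNT stock to the driver and to the background strain. I will pilot dilutions on everything except the silenced group and commit to the lowest that attracts all three controls robustly and about equally.

Next come roughly 20 plates of 50 larvae per genotype, run together and scored as (odor − water)/(odor + water). After a two-way ANOVA on driver and TNT form, I will report the interaction with its confidence interval. I can claim a requirement, at that dose only, if post-hoc tests put silenced larvae below both active TNT alone and driver with inactive TNT.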